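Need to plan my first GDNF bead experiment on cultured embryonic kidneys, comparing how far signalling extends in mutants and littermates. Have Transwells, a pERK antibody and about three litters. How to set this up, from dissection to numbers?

Assuming mouse, I'd use E12.5 kidneys, piloting timing on the first litter.

1. Dissect in cold L15, keeping tissue for genotyping. Culture overnight on Transwells at the air-medium interface in DMEM/F12 with 10% serum.
2. Soak size-matched Affi-Gel Blue beads in 50 ng/µl GDNF or BSA for an hour, then rinse.
3. Place GDNF beside a ureteric tip, with BSA on the embryo's other kidney. Try one and four hours.
4. Photograph bead positions, since beads detach, then immediately fix for 30 minutes in cold 4% PFA with phosphatase inhibitors.
5. Stain for pERK and E-cadherin, and image with identical settings.
6. Working blind, plot tip pERK against distance from the bead edge, subtracting BSA tip values because tips are already positive. Compare half-maximal distances per embryo, aiming for five per genotype.

If your mutants lack heparan sulphate, beads might empty faster and mimic a shorter range, though this is uncertain for GDNF. Check by staining for GDNF, and compare genotypes early, while bead rim signals match.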